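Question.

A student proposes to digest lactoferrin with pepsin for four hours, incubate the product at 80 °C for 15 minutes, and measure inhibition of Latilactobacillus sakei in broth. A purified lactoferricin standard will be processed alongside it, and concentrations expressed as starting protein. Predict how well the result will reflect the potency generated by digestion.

Model answer. A temperature treatment separates making the material from testing it. Such steps can erase sensitive activities, and a robust control won't reveal this. Similarly, frozen parasite spores, probably weakened in storage, can still infect a worm used as the control while failing in less susceptible species.

Here the standard should work, because lactoferricin tolerates heat, while the digest will be underrated. Its activity may depend on other fragments, which possibly unfold or aggregate. Limited evidence puts the loss at around twentyfold compared with a pH stop.

The student should omit the heating and inactivate pepsin by adding 1 M NaOH gradually to a steady pH of 8.0. The whole digest should then be assayed with intact lactoferrin and a salt-matched enzyme blank.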